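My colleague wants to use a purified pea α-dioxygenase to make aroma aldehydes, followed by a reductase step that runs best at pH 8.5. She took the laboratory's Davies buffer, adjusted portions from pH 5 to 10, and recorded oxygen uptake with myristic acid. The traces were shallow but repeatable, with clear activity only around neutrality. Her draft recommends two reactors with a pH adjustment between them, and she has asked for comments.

Using one universal mixture is meant to hold buffer effects constant, but it carries any inhibitor across the whole range, with a strength that may vary with pH. Davies buffer contains phosphate, in which α-dioxygenases can be far less active. Rates in such a mixture may be roughly tenfold too low, and the flanks of a broad curve can vanish. Her data cannot yet justify a second reactor.

She should repeat the series in individual 0.1 M buffers, taking acetate for pH 6, Tris–HCl for 7–9, including 8.5, and glycine–NaOH for 9–10. Each assay should contain 2 mM myristic acid and 1% Triton X-100, with pH verified before and afterwards. Switching to HEPES, MOPS or PIPES would risk the same trouble.

I would ask for one line per buffer on the graph, with Tris set against glycine at pH 9 and against Davies at 7 and 8.5. Sensitivity is known for only a few homologues, so these pairs matter. If Tris supports good activity at 8.5, one vessel may suffice.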